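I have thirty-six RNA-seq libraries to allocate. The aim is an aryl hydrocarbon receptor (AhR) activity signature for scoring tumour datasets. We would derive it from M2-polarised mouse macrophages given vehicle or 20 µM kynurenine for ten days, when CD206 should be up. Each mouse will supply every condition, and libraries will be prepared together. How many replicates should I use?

Batch effects are the customary concern, but pairing within mice and preparing everything together deals with them.

The long incubation with a metabolisable stimulus matters more. A late transcriptome records responses to everything the cells have made from it, and extra replicates can't separate those sources.

These cells make quinolinate, so our "AhR signature" could score tumours for a different pathway. Quinolinate probably drives the slow CD206 increase, by a proposed NMDA receptor, Foxo1 and PPARγ route.

I'll use six mice and six conditions: vehicle, kynurenine and 20 µM quinolinate, each with or without the kynurenine 3-monooxygenase inhibitor UPF648. Before sequencing, I'll confirm by mass spectrometry that the inhibitor reduces quinolinate. Genes that stop responding to kynurenine under the block, yet still respond to quinolinate, get labelled conversion-dependent and stay out of the signature. Those that survive the block are candidates, pending a direct test of AhR dependence.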